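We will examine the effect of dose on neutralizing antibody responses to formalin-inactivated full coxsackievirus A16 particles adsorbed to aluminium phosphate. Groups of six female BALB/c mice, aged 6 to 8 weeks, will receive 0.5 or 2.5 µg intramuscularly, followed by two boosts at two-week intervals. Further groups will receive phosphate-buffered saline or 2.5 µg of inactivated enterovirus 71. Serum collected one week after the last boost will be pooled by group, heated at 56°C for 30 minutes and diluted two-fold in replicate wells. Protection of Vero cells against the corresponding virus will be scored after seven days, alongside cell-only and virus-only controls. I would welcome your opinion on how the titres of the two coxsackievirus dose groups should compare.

I start with what differs between the two groups besides antigen dose. If the low dose is made by diluting the adsorbed vaccine, it also contains a fifth of the aluminium phosphate, which could widen the gap. Holding the adjuvant constant removes that problem, and otherwise I would expect it to alter the size of the difference more than its direction.

Next I ask whether the assay errors really cancel. Both pools face the same virus, cells, heating and seven-day endpoint, so an error in challenge dose should move both titres similarly. Formalin damage to epitopes is also shared, assuming one antigen batch. Antibodies to residual culture proteins could rise with dose, but they are unlikely to protect Vero cells at meaningful dilutions. The enterovirus 71 titre is different, because it is measured against another virus and so cannot calibrate the coxsackievirus response.

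Pooling is where cancellation is less assured. A pool approximates the arithmetic mean of its members, so one mouse with eight times the titre of its five companions roughly doubles the result. That could hide or create a one-well difference, although it would take a much more extreme animal to reverse a substantial dose effect. Keeping individual aliquots would let you resolve a close result.

Full particles carry the conformational epitopes needed for neutralization, and three adjuvanted injections should give a measurable response at both doses, while boosting tends to narrow the gap between them. I would therefore expect the 2.5 µg pool to have a modestly higher titre, roughly twofold and perhaps fourfold, with the saline pool negative. A tie would be unsurprising, and I would treat a single dilution step in either direction as within the resolution of this design.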